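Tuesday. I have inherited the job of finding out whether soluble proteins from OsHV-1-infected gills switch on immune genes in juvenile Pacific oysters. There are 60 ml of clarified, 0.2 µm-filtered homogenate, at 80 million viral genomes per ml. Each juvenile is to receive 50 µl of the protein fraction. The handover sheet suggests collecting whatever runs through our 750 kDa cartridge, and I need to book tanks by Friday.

What would each animal actually receive? Untreated, 0.05 ml carries four million genomes. On size alone I would expect the cartridge to stop every virion, but 750 kDa fibres can let about 5% through, infectious particles included. That leaves 200,000 genomes per juvenile, possibly enough to kill as many as the untreated material would. I could end up measuring infection and calling it a protein response.

I will therefore begin with 500 kDa. Going tighter straight away would probably cost me more of the proteins I want.

After concentrating tenfold, I will restore both fractions to the original volume with virus-free seawater, run qPCR and multiply each concentration by 0.05 ml. The deciding check is survival, so I need tanks for susceptible juveniles given permeate, retentate, feed or seawater. Until then, I will regard any qPCR-positive permeate as infectious. If it transmits disease, I will refilter or drop to 300 kDa.

Support for 500 kDa is thin, so my own batch has to pass. Even then, I can only write "no infectivity detected."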